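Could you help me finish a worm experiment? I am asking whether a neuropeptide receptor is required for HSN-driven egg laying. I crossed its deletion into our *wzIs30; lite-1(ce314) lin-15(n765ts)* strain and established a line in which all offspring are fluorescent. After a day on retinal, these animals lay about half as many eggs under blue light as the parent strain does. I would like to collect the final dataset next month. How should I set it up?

Collect the final data from animals with one copy of *wzIs30*. Your true-breeding lines have two, which disrupts HSN development in some animals. The parent strain corrects for that only if your deletion leaves susceptibility unchanged. Otherwise, some of the missing eggs could reflect damaged neurons. Heterozygotes normally have intact HSNs and still respond readily to light.

1. Build and genotype four parental strains: the deletion with homozygous *wzIs30*, the deletion without it, and both equivalents with the wild-type receptor. Keep *lite-1(ce314)* in all four to remove blue-light avoidance, and keep *lin-15(n765ts)*, which the transgene rescues.
2. Mate transgene-homozygous deletion males to deletion hermaphrodites lacking the transgene. Make the same cross between the wild-type equivalents.
3. Pick YFP-positive late L4 hermaphrodites. Only the father supplies YFP, so these are cross progeny with one copy.
4. Keep them on all-trans retinal for 24 hours, with siblings on plates without retinal.
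5. Count eggs during 60 seconds of blue light in about 20 animals per group. Also report latency and the fraction that never respond.
6. Use YFP to inspect HSN cell bodies, processes and vulval synapses in every genotype, including any rescue lines.
7. Repeat the crosses for each experiment, since selfing brings homozygotes back.

Removing bloated animals from your present stocks is a risky shortcut. If the deletion causes egg retention, you would remove the most affected mutants.

A deficit that persists with normal HSNs supports a signaling role. If the mutant HSNs still look abnormal, signaling alone cannot be assigned the blame. If the deficit disappears, suspect that the earlier result depended on transgene dose.

The evidence for this damage is qualitative, and its effect on counts is unmeasured. You can check your own lines by comparing morphology and baseline egg retention at one and two copies.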